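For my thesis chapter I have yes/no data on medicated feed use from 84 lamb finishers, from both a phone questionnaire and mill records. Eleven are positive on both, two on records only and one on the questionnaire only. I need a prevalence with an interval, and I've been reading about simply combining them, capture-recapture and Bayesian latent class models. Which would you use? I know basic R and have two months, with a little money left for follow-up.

I'd simply combine them, counting a farm as positive on either source. That gives 14 of 84, or 16.7%, with a 95% Wilson interval of about 10% to 26%. In R, use prop.test(14, 84, correct = FALSE).

Your sources agree on 81 of 84 farms, so sampling uncertainty matters much more than the choice of method. Both can miss the same farms, though, because premixes sold directly by veterinarians bypass the mill and farmers may not mention them. Show the four cell counts and, as a sensitivity analysis, the prevalence requiring both sources to be positive, which is 11 of 84, or 13.1%.

Capture-recapture estimates only about 0.2 additional farms (2 × 1 / 11), so it deserves a sentence at most. It also assumes independent sources, which is doubtful if they share that gap or farmers consulted their mill invoices. A latent class model with two tests in one population has five parameters and only three degrees of freedom, so it needs informative priors. It would become more attractive with a third source and a larger sample.

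Ask the farms' veterinarians whether they sell in-feed products for lambs. If so, spend the money first on getting their prescriptions and sales records, with consent, including for the 70 double negatives. Count farms with a purchase as positive.

Then follow up the three discordant farms, checking feed tags, prescriptions, dates, other suppliers and whether the farmer counted coccidiostats as medication. Update the estimate if any proves a false positive. With anything left, recheck a random handful of double negatives for outbreak treatments and feed bought elsewhere, and state in the chapter that use missed by both sources would make your figure an underestimate. If veterinary supply remains unchecked, report "at least 14 of 84". That should leave most of your two months for writing.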